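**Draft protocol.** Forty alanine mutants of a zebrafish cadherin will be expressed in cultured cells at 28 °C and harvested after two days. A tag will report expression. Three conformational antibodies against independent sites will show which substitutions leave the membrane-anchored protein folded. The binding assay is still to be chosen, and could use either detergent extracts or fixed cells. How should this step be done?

**Comments.** The open step decides the state in which the protein meets its probes. Handling may alter or sort molecules, so a verdict can reflect the preparation as well as the mutation.

Here, extraction could make damaging substitutions look harmless. Lectin-capture ELISA of a membrane glycoprotein can pass many mutants that cell staining flags, for unknown reasons. Whether this cadherin behaves likewise needs checking, and binding in extracts cannot establish tolerance until it is confirmed on membrane-associated protein. Please add these steps.

1. Titrate antibodies and extract into the linear range on wild type.
2. Subtract mock, and set aside mutants expressing below about 40% of wild type.
3. In ELISA, flag mutants with all three antibodies below 50%.
4. Repeat by flow cytometry on fixed, permeabilized cells, including the ELISA passes.
5. Report each mutant as retained in both, impaired in both, or format-dependent.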